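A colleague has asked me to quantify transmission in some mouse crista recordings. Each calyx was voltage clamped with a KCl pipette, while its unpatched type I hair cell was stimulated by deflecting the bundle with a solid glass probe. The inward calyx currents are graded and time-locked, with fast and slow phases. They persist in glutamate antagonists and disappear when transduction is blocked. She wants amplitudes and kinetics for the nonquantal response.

Currents like these can be counterfeited when a K+-filled hair cell pipette loses its seal and depolarizing commands expel potassium onto the calyx. Here the stimulus came from a solid probe, and the hair cell was never patched. There is no presynaptic pipette to eject anything, so that concern doesn't apply.

I'll read these as nonquantal responses and analyze them normally. That means averaging repeats at each deflection, subtracting the prestimulus baseline, measuring early and late amplitudes, and fitting the rise and decay. Then I'll plot amplitude against displacement for her.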